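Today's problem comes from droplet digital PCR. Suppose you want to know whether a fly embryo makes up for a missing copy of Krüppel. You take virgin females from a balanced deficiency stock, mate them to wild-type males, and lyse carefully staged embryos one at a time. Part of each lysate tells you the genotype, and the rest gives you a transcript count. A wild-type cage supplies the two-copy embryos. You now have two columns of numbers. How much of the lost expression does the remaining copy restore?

Before you divide one column by the other, ask who laid the eggs. Your one-copy embryos came from females missing a stretch of chromosome, perhaps dozens of genes, and your controls did not. If any of those genes helps build the egg, your two groups began life in different cytoplasm. Krüppel is transcribed by the embryo, but it responds to what the mother supplied. Her deficiency could raise its expression until partial compensation looks complete. The droplets will count those extra transcripts faithfully, and more lysates will only tighten the interval around a biased answer.

So first, look up what else the deficiency removes, watching for maternal functions. Second, and this matters most, bring the deficiency in through the father. Mate deficiency males to females of the same genotype as those in your control cage. That comparison gives your main estimate. Third, run your original cross alongside it, so that you can measure the parental effect. Any mutant central to your argument needs both directions too.

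Now for the arithmetic. In each direction, divide the mean one-copy count by the mean two-copy count and call that R. The fraction of lost expression restored is 2R − 1, so a ratio of 0.7 would mean 40 percent. Resample whole embryos within each group to get bootstrap intervals for both ratios and their difference. If the ratios agree as closely as your question requires, direction matters little. Otherwise, report both and trust the paternal one.

You can check the assay with an allele that makes RNA but no working protein, which should give about 0.5 if compensation needs feedback. Passing that check does not rule out a maternal effect.

The evidence for this effect is narrow, and your deficiency might push expression up, down or nowhere. Until you have reversed the cross, your two columns are provisional.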